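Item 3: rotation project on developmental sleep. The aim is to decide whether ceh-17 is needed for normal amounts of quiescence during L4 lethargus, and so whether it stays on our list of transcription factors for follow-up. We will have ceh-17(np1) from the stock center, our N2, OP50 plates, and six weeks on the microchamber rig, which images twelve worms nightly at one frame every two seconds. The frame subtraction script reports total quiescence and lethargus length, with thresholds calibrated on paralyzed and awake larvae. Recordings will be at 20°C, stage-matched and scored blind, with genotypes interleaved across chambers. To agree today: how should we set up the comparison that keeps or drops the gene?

Loading a microchamber confines a worm for imaging, but it can also injure it, expose it to warm agarose or concentrate salts as the surface dries. Such insults can trigger stress-induced sleep, which depends strongly on the ALA neuron, and ALA needs ceh-17 to differentiate properly. Stressed N2 could therefore gain quiescence that the mutant lacks, even if their developmental sleep is identical. Frame subtraction cannot distinguish the two states, and neither blinding nor interleaving helps when the genotypes respond differently to the same handling. Because this response generally fades over a few hours, gentle loading well before lethargus should largely separate it from the measurement.

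Illumination can warm the chambers, but recording at 20°C limits that concern. OP50 affects movement through satiety as well as supplying food, which favors measuring within lethargus rather than summing the whole night. The thresholds could mistake slow movement for sleep, but they have been calibrated on paralyzed and awake larvae, and two-second sampling is adequate for totals over a stage lasting two to three hours.

The mutant stock also brings more than np1. It carries its own background variants, while the laboratory N2 has drifted separately. Either could shift quiescence, and more recordings would only make that misleading difference more precise. Two rounds of crossing to the laboratory N2, followed by recovery of genotyped homozygotes, should take about three weeks. Several independent mutant and wild-type sibling lines would spread unlinked variants across both groups, although closely linked ones would remain. Ten nights then provide up to sixty worms per genotype.

The comparison should therefore be outcrossed mutants against their wild-type siblings, six of each nightly, loaded gently as early L4s into equilibrated chambers with food, at least four hours before lethargus. Quiescence within lethargus is the primary outcome, analyzed with night and line accounted for, and lethargus length is secondary. Keep ceh-17 if the difference holds across lines, and drop it if the confidence interval excludes a worthwhile effect agreed today, such as 20 percent.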